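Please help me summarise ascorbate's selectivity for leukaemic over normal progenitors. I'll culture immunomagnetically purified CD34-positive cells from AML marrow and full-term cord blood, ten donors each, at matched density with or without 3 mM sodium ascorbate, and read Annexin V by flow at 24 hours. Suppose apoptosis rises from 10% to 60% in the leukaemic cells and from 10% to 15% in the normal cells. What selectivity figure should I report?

Let's subtract the background first. Ascorbate adds 50 percentage points of apoptosis in the leukaemic cells and 5 in the normal cells, which gives a ratio of ten. If we express those as fractions of the 90% that would otherwise have survived, we get 56% and 5.6%, and the ratio is unchanged. Dividing 60 by 15 would give four, but that mixes spontaneous death with the treatment effect.

Now we should ask whether cord blood is a fair comparator. Newborn progenitors differ from adult marrow progenitors, and they might cope somewhat better with the hydrogen peroxide that millimolar ascorbate generates in medium. For that to explain away the selectivity, normal marrow cells would have to show something approaching the 50-point rise, ten times the cord blood response. We have little reason to expect that. Normal progenitors from both sources have effective peroxide defences, whereas AML cells often carry a raised oxidative burden. A smaller source difference could shift the ratio, so we name the comparator, but it is unlikely to remove the contrast. Purifying both populations in the same way and matching their density also limits differences in how quickly the cultures clear peroxide.

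The other thing we should watch is the small denominator. If the normal increase were 3 or 7 points, the ratio would be about 17 or 7. That limits our precision while leaving the preference for leukaemic cells clear.

So we report roughly tenfold selectivity in ascorbate-induced apoptosis for AML over cord blood CD34-positive cells, at 3 mM and 24 hours. We put the underlying increases of 50 and 5 percentage points beside it, along with their 45-point difference and its confidence interval across donors. This is a ratio of effects at one concentration in culture, so we shouldn't describe it as a tenfold difference in potency or a therapeutic index.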